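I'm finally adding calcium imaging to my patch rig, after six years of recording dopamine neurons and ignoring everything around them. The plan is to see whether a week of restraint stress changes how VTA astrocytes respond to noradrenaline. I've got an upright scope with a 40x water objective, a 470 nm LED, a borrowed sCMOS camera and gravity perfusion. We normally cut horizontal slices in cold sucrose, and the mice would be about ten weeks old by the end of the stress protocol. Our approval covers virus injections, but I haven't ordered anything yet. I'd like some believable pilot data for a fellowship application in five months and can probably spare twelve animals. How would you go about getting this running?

Your rig will do, but establish that VTA astrocytes respond to noradrenaline before stressing any mice. At 10 µM it can activate nearly every soma, but responses range from strong to absent between labs, for unknown reasons. I'd spend two animals on that and keep five per group.

Order AAV5-GfaABC1D-cyto-GCaMP6f now. Inject about 300 nl per side at roughly 5 × 10¹² genome copies/ml at six weeks, start restraint at nine, and image a day after the last session. Inject hippocampus too in the pilot mice as a positive control. Aim to finish piloting in month two and staggered cohorts in month four.

Keep your horizontal slices, adding NMDG recovery if they look poor. Perfuse at 2 ml/min and 32 °C with 0.5 µM TTX. With a GFP filter set, record at 2 frames per second, binned, using minimal light. Take five minutes of baseline, apply fresh noradrenaline for two minutes, wash for fifteen, and finish with 100 µM ATP. ATP can be weak in healthy VTA, so don't reject slices on that alone. Include 100 µM ascorbate throughout, and match flow between lines, since focus shifts mimic responses.

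Pilot 1, 3, 10 and 30 µM, then choose a submaximal dose so stress can shift the response either way. If only hippocampus responds to noradrenaline, make spontaneous activity and any reliable ATP responses your main readouts.

Widefield blurs fine processes, so measure background-corrected somatic ΔF/F and the fraction responding. Rely on amplitude and area under the curve if nearly all cells respond. Analyze about three slices per animal blind, and plot one point per mouse.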